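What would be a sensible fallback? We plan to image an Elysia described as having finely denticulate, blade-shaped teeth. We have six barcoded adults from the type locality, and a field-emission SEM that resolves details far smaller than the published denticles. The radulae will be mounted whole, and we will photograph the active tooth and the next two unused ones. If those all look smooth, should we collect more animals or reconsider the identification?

Best answer: Poor resolution is the standard explanation for missing denticles, but your instrument is comfortably able to show them.

Notice that both fallbacks would leave most of each specimen unsearched. When a structure consists of many similar units, inspecting one cluster tells you about that cluster. A feature distributed unevenly can sit a few units away, and applying the same search to fresh specimens may miss it again.

Three teeth are a small share of a radula that may hold 15 to 18. A blank result could send you on a needless collecting trip, or persuade you to reject a correct name, with denticles already sitting on your stubs.

So go back to those stubs first. An Elysia radula need not be all smooth or all denticulate, and the descending limb, easily dismissed as worn out, can show denticles when the active tooth does not. How frequently that happens is unknown, so I can't promise that you will find any.

Number the teeth each way from the active one on an overview. Work along the whole edge of every accessible mature tooth in both limbs, changing the tilt before settling on smooth. Treat dirt, breakage or overlap as unscorable, and tally denticulate against scorable teeth for each limb. One clear example shows that the animal makes denticles.

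Then compare positions across all six adults. Consistently denticulate unused teeth with smooth used ones would support wear, whereas smooth, fully formed unused teeth cannot be blamed on feeding. If the states are scattered, report the mixture without assigning a cause, and check the identification against tip shape, pericardium, dorsal sinuses, reproductive anatomy and your barcodes.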